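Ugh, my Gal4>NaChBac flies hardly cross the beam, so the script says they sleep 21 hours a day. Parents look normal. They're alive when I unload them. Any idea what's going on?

My best bet is that they have a motor problem or are generally unwell. The script calls any five minutes without a crossing sleep, so a fly that walks badly scores as a great sleeper. NaChBac is on through development wherever the driver expresses, including the nerve cord. The other main possibilities are that they stay at the food end without crossing, or that you really have hit sleep-promoting neurons.

Start with counts per waking minute in the data you already have. A value well below both parents suggests impairment, though it is a rough measure with so few waking minutes. Then tap some flies down in a vial and compare their climbing with controls. Sleepy flies should wake and climb reasonably well, while impaired ones stay slow or fall. Look for unexpanded wings too, since NaChBac in bursicon neurons causes that.

If they climb well, film a few in their tubes for a couple of hours and give the tubes a tap. Feeding, grooming or pacing at one end means the beam is missing activity, so use video or multibeam monitors. If they sit still, ignore gentle taps more often than controls, and walk normally after a firm one, real sleep becomes a good bet.

For the next run, I'd restrict activation to adults with UAS-TrpA1. Raise them at 21 to 22°C, record two baseline days, give one day at 29°C, and follow with two recovery days. Aim for 32 flies per genotype, with each parent crossed to your background strain as controls. To keep NaChBac, add tub-Gal80ts, raise them at 18°C, and induce adults at 29 to 30°C for two or three days.

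If adult activation also ruins their walking, add tsh-Gal80 to suppress much of the nerve cord expression, or move to a sparser split-Gal4. Repeat the climbing test at the warm temperature, since that is where the defect would show.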